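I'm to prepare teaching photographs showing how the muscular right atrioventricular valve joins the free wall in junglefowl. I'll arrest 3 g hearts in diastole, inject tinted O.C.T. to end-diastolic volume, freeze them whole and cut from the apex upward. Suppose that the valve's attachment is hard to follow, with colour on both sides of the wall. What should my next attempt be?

My instinct would be to open the chamber further. But I would already be putting a well-filled pouch through a freeze, and watery contents demand extra room just when a chilling, hardening pouch is least able to offer it. They may make their own exit.

Colour outside the heart would suggest that the medium had done so through the thin right wall, the very structure I want to show. Students could mistake a torn edge for a valve margin. Stronger dye wouldn't help, and more medium would be likely to make things worse.

These ventricles can rupture during freezing with as little as one predicted stroke volume inside, probably because of that expansion. My end-diastolic target would be about three times too large. Half a stroke volume is the amount known in practice to leave the cavity defined and the wall whole. From 0.175 × M^1.05, a heart mass M of 3 g gives a stroke volume near 0.55 mL, so I'd inject about 0.28 mL per ventricle and withdraw any overshoot. I'd try it on a few spares, going lower if colour still escaped through a split.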